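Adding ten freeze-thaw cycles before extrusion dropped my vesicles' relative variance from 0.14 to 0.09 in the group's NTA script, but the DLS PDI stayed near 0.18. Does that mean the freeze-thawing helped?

It may have helped, though one pair of preparations can't establish that. Freeze-thawing breaks up multilamellar vesicles, so narrower sizes after extrusion are plausible, and your result corresponds to the SD falling from 37% to 30% of the mean.

The unchanged PDI doesn't rule it out. NTA counts particles individually, whereas DLS weights them by brightness, so a few large vesicles can hold the PDI up while the main population narrows. PDI is also a fairly blunt measure of modest changes in width.

First, check whether the script converts to intensity weighting. A thin-shell conversion for 90° DLS can suppress both tails and give 0.09 for vesicles that are still polydisperse. If it does, compare both preparations again with the original number weighting. Then run each video through the script separately, since a handful of large particles in one capture could account for the 0.14. Check that camera level, detection threshold, minimum track length and particles per frame were comparable, and that the script corrects for short tracks, which otherwise inflate the variance. Iterative maximum likelihood is the preferred correction.

To settle it, split one hydrated suspension, freeze-thaw half, and extrude both halves identically through fresh membranes. Do this for three preparations, collecting a few thousand tracks per sample. If the treated half is narrower each time, by more than the scatter between videos, keep the step and report it as narrowing by number-weighted NTA with unchanged DLS PDI.

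If you also need a lower PDI, spin an aliquot at about 10,000 g for five to ten minutes and remeasure the supernatant. A drop points to a few large particles, while no change suggests trying smaller pores.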